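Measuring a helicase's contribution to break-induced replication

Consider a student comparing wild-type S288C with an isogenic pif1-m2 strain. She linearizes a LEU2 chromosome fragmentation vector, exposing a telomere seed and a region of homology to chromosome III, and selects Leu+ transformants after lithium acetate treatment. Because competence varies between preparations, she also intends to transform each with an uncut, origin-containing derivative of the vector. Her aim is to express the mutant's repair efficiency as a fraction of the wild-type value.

The appropriate control is a LEU2 CEN/ARS plasmid without telomeric repeats, such as pRS315. Although the uncut derivative requires no repair, seed-bearing circles can yield no pif1-m2 transformants. A missing denominator prevents calculation, and a reduced one makes repair look too efficient. The observation rests on a single vector, so both circles deserve a pilot.

Equal amounts of linear vector and pRS315 go into portions of each preparation. Efficiency is (linear colonies / fraction plated) ÷ (pRS315 colonies / fraction plated). Wild type must also be normalized to pRS315, since the choice of control changes the resulting value.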